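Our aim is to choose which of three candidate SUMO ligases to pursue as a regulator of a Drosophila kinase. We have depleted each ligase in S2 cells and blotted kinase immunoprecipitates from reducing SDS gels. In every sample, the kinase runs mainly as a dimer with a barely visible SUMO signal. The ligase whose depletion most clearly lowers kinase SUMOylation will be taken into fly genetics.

Candidates will be judged on released monomers, because an SDS-resistant dimer can hide SUMO while remaining visible to the kinase antibody. We will split NEM-protected immunoprecipitates, retain a routinely prepared reference, and give the remainder prolonged incubation in reducing 2× SDS loading buffer. A pilot spanning 5–60 minutes at 95°C will identify the mildest treatment that turns nearly all dimer into recovered monomer. We will then probe both preparations for kinase and SUMO, comparing depletions at bands 15–20 kDa above the monomer per SUMO. Signal loss will count only with confirmed dissociation, comparable kinase recovery and a detected SUMO-positive control.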